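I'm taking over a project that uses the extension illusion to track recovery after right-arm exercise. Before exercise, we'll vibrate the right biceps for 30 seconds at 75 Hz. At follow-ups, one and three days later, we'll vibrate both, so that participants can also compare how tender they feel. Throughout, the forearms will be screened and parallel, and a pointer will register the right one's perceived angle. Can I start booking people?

Something changes between my reference measurement and my follow-ups besides the exercise: the limb next door starts receiving input. It's tempting to ignore a limb that does no reporting. But when two are held in alignment, the brain probably reads each partly against the other, so altering either can alter the estimate.

For me, that means the left biceps will pull the follow-up illusions down. In rested arms the drop is about 2–3°, or roughly a fifth. A fully recovered right arm could therefore look impaired on day three, and I'd be describing a lasting deficit that my own procedure had created.

So I won't book anyone yet. Using a pointer doesn't keep the left arm out of the measurement while the forearms are parallel. I'll vibrate only the right biceps for position judgements at every visit, and leave the tenderness comparison until afterwards, because vibration's effects linger. If the team insists on doing both at once, I'll vibrate both arms at every visit, including the first, with the left forearm rotated about 90° outward at the same elevation. That should leave only about 0.5° of influence from the left.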